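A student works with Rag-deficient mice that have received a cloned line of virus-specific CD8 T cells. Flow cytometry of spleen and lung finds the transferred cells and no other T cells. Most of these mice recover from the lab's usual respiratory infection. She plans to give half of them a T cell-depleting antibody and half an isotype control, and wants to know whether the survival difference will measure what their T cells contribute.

Write survival as S = S0 + ax + by + cxy, where x and y equal one when CD4 and CD8 cells, respectively, are depleted, and zero otherwise. Removing both measures a + b + c, which can be zero despite large subset effects. Evidence for such cancellation is mixed, so animals with both subsets need single depletions to check.

These mice have no CD4 T cells to remove. Thus a and c vanish, and depleted minus control survival estimates b. She should run her two groups, confirm depletion in lung, and compare them by log-rank test.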